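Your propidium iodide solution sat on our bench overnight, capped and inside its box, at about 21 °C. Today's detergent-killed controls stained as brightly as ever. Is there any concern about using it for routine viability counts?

No, it's fine to keep using it. Propidium iodide is stable enough to tolerate a night at 21 °C, particularly when capped and protected from light, and your detergent-killed controls confirm that it still works. Use your usual concentration, and return the bottle to the storage conditions on its label, normally 2 to 8 °C in the dark.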